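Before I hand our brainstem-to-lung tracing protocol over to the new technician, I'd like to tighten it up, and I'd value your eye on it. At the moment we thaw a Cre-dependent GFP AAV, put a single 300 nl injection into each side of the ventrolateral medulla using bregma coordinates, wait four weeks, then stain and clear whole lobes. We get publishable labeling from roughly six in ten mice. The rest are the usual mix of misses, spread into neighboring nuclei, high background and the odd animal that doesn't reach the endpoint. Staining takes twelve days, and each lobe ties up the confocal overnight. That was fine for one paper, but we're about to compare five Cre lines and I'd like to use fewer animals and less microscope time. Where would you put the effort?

I'd put it into the injection, starting with dose. Your 300 nl invites spread, and concentrated AAV in this region can cause sudden toxicity two to three weeks in, despite good recovery. Check your titer and when those animals were lost, then pilot 50 nl at each of up to three sites along the target, at about 5 × 10^11 and 2 × 10^12 vg/ml, unilaterally if possible. These are starting doses, so monitor weight and breathing daily through four weeks and confirm that axons still show in cleared lobes.

To reduce misses, have the technician practice with dye, level the skull carefully and watch the meniscus. Switch to obex coordinates if caudal targets remain unreliable. Use one lot in single-use aliquots for all five lines.

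Then section each brainstem first, and clear lungs only from confirmed hits. Titrate and spin the antibodies to cut background. Survey the same lobe at low power, reserving detailed stacks for predefined airway branches.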